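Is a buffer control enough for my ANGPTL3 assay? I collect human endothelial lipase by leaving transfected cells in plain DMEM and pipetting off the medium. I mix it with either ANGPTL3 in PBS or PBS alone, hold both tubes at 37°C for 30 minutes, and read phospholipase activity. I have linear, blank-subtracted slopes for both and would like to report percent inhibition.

Yes, it is enough. Extra controls become necessary when heparin is added or carried over from harvesting. At 1 U/ml and 37°C, heparin can shorten the soluble enzyme's half-life by roughly 40% even as it blocks ANGPTL3, so treated samples need their own baseline, incubated equally long. You collected in plain DMEM and added only protein or PBS, so neither tube received heparin. Your buffer tube already accounts for ordinary decay over those 30 minutes. Report 100 × (1 − ANGPTL3 slope / PBS slope).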